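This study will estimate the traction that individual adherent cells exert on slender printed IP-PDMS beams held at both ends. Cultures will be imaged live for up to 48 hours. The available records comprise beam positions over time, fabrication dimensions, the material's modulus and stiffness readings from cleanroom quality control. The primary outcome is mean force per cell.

Forces will be calculated from stiffness measured in liquid. Readings in air can overstate that stiffness approximately sixfold, with immersion itself responsible for nearly all the difference.

Submerged beams will be loaded laterally at midspan using a calibrated tipless AFM cantilever within threefold of their expected stiffness. We will compute k = k_c/[(S − 1)cos²θ], where k_c is cantilever stiffness, θ is tilt and S is the rigid-substrate slope divided by the beam slope. Repeats in warm medium through 48 hours will verify the expected stability.

Eligible events will involve one cell at midspan, followed by recoil. Force will equal k times deflection, or will be read from the measured curve where it is nonlinear. Extrapolations will be flagged.

Models lacking prestress will not supply or adjust k, because wet beams can exceed their predictions by three- to eightfold.

Where only air readings exist, we will divide by six and mark the results provisional. That divisor has narrow support and will be restricted to etched beams near 70 × 0.7 × 2.3 µm.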